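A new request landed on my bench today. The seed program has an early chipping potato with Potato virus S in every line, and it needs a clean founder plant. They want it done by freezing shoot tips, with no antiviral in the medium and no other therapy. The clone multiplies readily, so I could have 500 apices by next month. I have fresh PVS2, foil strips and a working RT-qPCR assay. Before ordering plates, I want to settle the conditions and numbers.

My instinct is to optimize recovery, but that would probably rescue infected cells along with the meristem. What I actually need is a PVS2 exposure so prolonged that only about 3–5% of frozen tips become shoots. Underprotecting them with a quick dip is tempting, yet it lowers recovery and leaves virus S behind. Going only moderately long leaves it too, as does skipping the freeze. Perhaps solution stress and freezing finish off infected cells together, though nobody has established that.

Finding the time therefore comes first. I'll center a pilot on 135 minutes at 22°C, with 120 and 150 on either side, since 15 minutes can separate decent regrowth from almost none. I'll judge by organized shoots after freezing. Plenty of tips may look alive and go nowhere.

Handling will be identical for the pilot and the main run. Apical tips of 1 mm get 24 hours in 0.3 M sucrose, 16 hours in 0.7 M, and then their PVS2. They spend an hour on foil in liquid nitrogen. I thaw them in 1.2 M sucrose warmed beforehand to 40°C and let them sit for 20 minutes at room temperature. After a night on 0.6 M sucrose, they go onto recovery medium and stay dark for a week.

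For numbers, the clean yield y is the fraction regrowing times the fraction clean, and a 95% chance of at least one success takes ln(0.05)/ln(1−y) tips. A yield of one in 60 calls for roughly 180. I'll cautiously assume one in 100 and order plates for 300, plus the pilot.

These settings rest on very little evidence, and many regenerants may remain infected. I'll test all of them by RT-qPCR after three months, then recheck the negatives after three months in the greenhouse. If the program ever accepts antivirals, I'd switch to four weeks on 100 mg/L ribavirin, followed by 60 minutes of PVS2 and freezing.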